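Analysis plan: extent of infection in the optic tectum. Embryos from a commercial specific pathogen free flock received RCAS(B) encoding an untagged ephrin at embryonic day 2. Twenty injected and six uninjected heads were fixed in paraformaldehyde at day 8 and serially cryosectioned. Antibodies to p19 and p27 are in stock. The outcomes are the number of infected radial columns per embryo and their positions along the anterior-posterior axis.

Definition of infection. A column will count only if it is positive for subgroup B envelope, gp85. Neither p19 nor p27 will define infection. Certified embryos often express both Gag proteins from endogenous subgroup E proviruses, sometimes in narrow columns that look like clones. Because flockmates differ, six negative controls would not establish that a column in another embryo came from the vector.

Detection. Sections will receive chicken anti-subgroup B antiserum overnight at 4°C, followed by fluorescent anti-chicken IgY. The dilution will be set by titration on known infected and uninjected tissue.

Acceptance criteria. Known infected tissue must stain, and secondary-only sections must show no embryonic IgY signal that could be scored as a column. Every fifth section of the uninjected tecta will be stained for Gag, and any positive regions must be envelope-negative. If no antiserum meets these criteria, we will use in situ hybridization against the subgroup-specific regions of gp85.

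Reporting. Counts and positions will come from envelope signal alone. Ephrin expression will be assessed separately on adjacent sections.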